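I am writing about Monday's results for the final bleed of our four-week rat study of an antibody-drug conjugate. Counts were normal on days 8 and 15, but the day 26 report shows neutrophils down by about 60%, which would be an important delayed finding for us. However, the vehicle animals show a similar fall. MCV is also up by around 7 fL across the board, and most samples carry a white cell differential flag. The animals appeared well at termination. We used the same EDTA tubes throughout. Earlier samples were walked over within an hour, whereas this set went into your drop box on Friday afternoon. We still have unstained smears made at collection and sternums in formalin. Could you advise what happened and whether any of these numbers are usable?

The most likely explanation is that the samples aged over the weekend. Red cells swell during storage in EDTA, raising MCV, while neutrophils degenerate and are missed or misclassified, triggering differential flags. With the same fall in vehicle animals, these results do not support delayed neutropenia, although they cannot exclude a smaller treatment effect. The analyzer timestamps and any drop box temperature record would help confirm this.

Please do not use the automated differential, MCV, hematocrit, MCHC or RDW, even relative to controls, because samples deteriorate unevenly. Platelets and reticulocytes are also unreliable. Hemoglobin, red cell count and MCH are usually usable if there was no clotting or marked hemolysis. Total white cell count is approximate at best.

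Your collection smears are the best way to recover the result. Have them methanol fixed and Wright-Giemsa stained promptly for a blinded 200-cell differential, with white cell and platelet estimates. Transport them separately from the sternums, since formalin fumes spoil staining. Any absolute neutrophil counts derived from them should be reported as estimates.

Submit the sternums for histology as well. If smears and marrow are comparable between treated and vehicle animals, substantial delayed suppression is unlikely.

Record the delay as a study deviation, and arrange same-day analysis for future bleeds, or refrigerate the tubes and have them run within 24 hours.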